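An instrument that sorts things along one axis reports whatever lands together as one thing, and we usually give it the name we expected.

Take a mass spectrum of dissolved organic matter. A neat, symmetrical peak is assigned a sulfur-containing formula, yet ions containing phosphorus or chlorine can lie too close in mass to be resolved. The sulfur compound may then be credited with their signal.

Or take plasmid DNA packaged in lipid nanoparticles. In an electrophoresis method designed for mRNA, free plasmid and stained particles reach the detector together. Integrate that peak as free DNA and you overstate it. In both cases, position has been accepted as proof of identity.

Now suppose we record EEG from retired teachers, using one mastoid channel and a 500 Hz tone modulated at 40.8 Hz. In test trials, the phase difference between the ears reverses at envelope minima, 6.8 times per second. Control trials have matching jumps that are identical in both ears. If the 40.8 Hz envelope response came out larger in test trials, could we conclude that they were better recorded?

We would be identifying a response solely by its place in a spectrum, and a spectral bin pools everything at its frequency, whatever the source. What else is there? The response to switching isn't sinusoidal, so it has harmonics, and six times 6.8 is exactly 40.8. That harmonic is our hidden ion, or our stained particle.

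Unlike those, a wave can add or cancel, depending on phase, so the analogy can't give us the direction. With these settings, expect a modest increase, even though isolated phase changes can suppress the 40 Hz response. The harmonic is probably responsible, and we could be praising recordings that are no better.

So look at 34.0 and 47.6 Hz. If test trials show peaks there about as large as the difference between conditions, judge quality from nonharmonic noise bins and artifact rejection rates. For a safer envelope check, modulate at 81.6 Hz, where the switching harmonics have faded.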